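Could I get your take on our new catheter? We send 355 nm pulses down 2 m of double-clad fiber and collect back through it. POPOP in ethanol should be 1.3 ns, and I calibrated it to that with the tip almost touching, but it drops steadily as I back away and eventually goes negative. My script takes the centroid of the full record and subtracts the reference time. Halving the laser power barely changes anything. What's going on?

Your centroid is almost certainly picking up background from the fiber, which a time gate should remove. With a germanium-doped core, that fluorescence comes mainly from the input end, probably because UV entering the core is quickly absorbed. It arrives as a burst about 20 ns before the POPOP signal, which needs the 4 m round trip. As you back away, POPOP fades while that background stays constant, pulling the centroid earlier until it precedes your reference. Both scale with laser power, so halving it changes little. The extra air path would add only about 7 ps per millimeter, in the opposite direction.

To confirm the separation in your fiber, overlay raw near and far traces with an ethanol blank. You should see an unchanged early burst, a valley and a later peak that shrinks. Launch into the inner cladding with as little light in the core as possible, and make sure the burst doesn't saturate the detector. Connector fluorescence or leaked 355 nm light can add to it, so clean the input face and check your blocking filter.

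Subtract the pre-trigger baseline, since any DC offset also biases a centroid. Window from the valley just before the POPOP rise to about 10 ns after it (longer for tissue), and redo your calibration, which currently includes background. The blank should be flat inside the window, and the lifetime should now hold steady with distance.

If the blank still decays there, lengthen the fiber or subtract the averaged blank, taken at the same gain and scaled to the burst. If the lifetime still drifts, use a reconvolution fit with the blank as a free-amplitude component. If background swamps the signal even inside the window, check for fluorescent glue or sheathing at the tip before resorting to a separate collection fiber.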